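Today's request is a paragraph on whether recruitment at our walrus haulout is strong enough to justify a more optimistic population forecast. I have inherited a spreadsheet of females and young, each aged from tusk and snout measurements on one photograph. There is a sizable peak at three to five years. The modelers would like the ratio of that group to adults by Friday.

Most people would divide the 3–5-year-olds by the adults and read a high value as good news. But I could get that peak without any extra young animals. A tusk tilted out of the image plane looks short even in a convincing photograph, and every adult scored too young both enlarges my numerator and shrinks my denominator.

I will therefore ask for the source footage, compare frames for each animal, and remeasure where the tusk lies most nearly perpendicular to the line of sight. Only then will I calculate the ratio.

Without footage, I will pool to 0–2, 3–5 and 6+ years. That steadies most assignments, but it leaves the very boundary this forecast depends on: perhaps a quarter to a third of apparent 3–5-year-olds could be adults. That figure is too weakly supported to subtract, and checking it here would require scoring first and best frames from new video.

In that case, I will tell the modelers that the ratio is probably inflated and that the peak alone cannot justify raising the forecast.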